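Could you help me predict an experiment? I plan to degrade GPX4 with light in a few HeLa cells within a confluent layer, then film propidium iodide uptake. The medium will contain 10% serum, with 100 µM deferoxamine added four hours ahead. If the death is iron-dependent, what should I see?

You are dosing the outside of a compartment to stop a reaction within it. When entry is slow, even a susceptible process can look resistant. Some transporter inhibitors, for instance, appear feeble in certain artificial membranes, possibly because they struggle to enter the lipid.

Deferoxamine is slow to enter cells, and the iron killing your targets is probably internal. You may therefore see neighbors survive while targets die at control rates, falsely suggesting that their death needs no iron. A longer head start is no reliable fix.

Experience differs among labs, so check yours by adding wells with 100 µM 2,2′-bipyridyl, which crosses membranes. Apply it 30–60 minutes before light, keep it present, and count premarked targets separately. It should protect them if they need iron to die.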